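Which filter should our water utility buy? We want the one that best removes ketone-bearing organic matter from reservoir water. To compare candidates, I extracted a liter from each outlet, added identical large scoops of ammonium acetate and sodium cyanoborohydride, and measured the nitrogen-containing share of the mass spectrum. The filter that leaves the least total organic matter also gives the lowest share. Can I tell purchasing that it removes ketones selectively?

Best answer: You cannot say that yet. Identical scoops give your leanest extract the most reagent per oxygen, and labeling can fall by half at five times the optimal dose. Your winner might simply be overdosed.

Weigh equal samples and calculate oxygen millimoles as milligrams × oxygen fraction / 16. Try 10 equivalents of ammonium with 2 of hydride, plus fivefold lower and higher doses, since the optimum is poorly established across materials. Rank filters where nitrogen-containing signal and extracted nitrogen both peak. For greater conversion, stir every sample longer, though you will recover less carbon.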